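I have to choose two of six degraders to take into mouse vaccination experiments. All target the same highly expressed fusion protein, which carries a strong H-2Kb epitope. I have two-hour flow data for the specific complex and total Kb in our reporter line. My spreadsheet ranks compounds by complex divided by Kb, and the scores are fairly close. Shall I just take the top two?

Rerank them first, because that ratio may penalize your best compounds. Peptide supply can limit surface Kb, so efficient degradation can raise the denominator too. Subtract stained antigen-free background from the complex signal and rank by treated/vehicle, listing total Kb separately. Then stain for H-2Db and test each compound on parental cells. A Kb rise with flat Db and unchanged parental cells supports extra peptide supply, whereas a parental rise flags an antigen-independent effect. Evidence for rising totals is limited to one macrophage line, so check this pattern in yours.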